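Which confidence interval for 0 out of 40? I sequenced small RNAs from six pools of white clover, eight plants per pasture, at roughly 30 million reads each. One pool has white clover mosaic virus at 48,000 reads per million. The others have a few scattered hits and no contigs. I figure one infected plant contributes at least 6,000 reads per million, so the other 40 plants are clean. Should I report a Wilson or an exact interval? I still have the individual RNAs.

Run RT-PCR on those five quiet pools before calculating anything, because you don't yet have 0 out of 40.

Your 6,000 figure assumes that infected clover yields similar amounts of viral small RNA everywhere. Those molecules are made by the plant's silencing machinery, and both its activity and the virus load vary. Similarly infected pools can differ a thousandfold, so even eight infected plants might give you only scattered hits.

Check the primers against your assembly, run the strong pool and a negative control alongside, and sequence the bands, since host products can be the right size. Re-extract any surprising positives. Then test all eight RNAs from every pool that amplifies, including the strong one, which so far proves only one infection. Divide positives by plants tested. Either binomial interval is fine at that stage.

Don't dismiss your stray hits for having mixed lengths or a 24-nucleotide peak, as infected pools can look like that. Evidence on how often sequencing misses infections is thin, so your RT-PCR is the check for clover. Until then, the number infected is undetermined.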